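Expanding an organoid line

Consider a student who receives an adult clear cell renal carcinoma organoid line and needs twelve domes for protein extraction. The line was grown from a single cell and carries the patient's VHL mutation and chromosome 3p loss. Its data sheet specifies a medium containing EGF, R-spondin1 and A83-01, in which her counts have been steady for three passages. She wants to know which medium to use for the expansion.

She should follow the data sheet. R-spondin1 and A83-01 become a liability when a culture contains normal kidney epithelium, as fresh surgical material often does. They help those cells outgrow the cancer, so new derivations omit both and retain EGF. This line, however, descends from one tumour cell, and there is no normal population to encourage. Changing its medium would offer no selective benefit and could alter the proteins she measures. She can split at the usual ratio until she has twelve domes, confirm identity as she routinely would, and harvest.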